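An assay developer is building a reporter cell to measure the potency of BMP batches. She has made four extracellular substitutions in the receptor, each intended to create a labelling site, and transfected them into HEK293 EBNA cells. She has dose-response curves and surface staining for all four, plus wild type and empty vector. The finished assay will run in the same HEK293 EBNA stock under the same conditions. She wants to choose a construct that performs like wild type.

Corrected for transfection, each reading is background plus the contribution of whatever receptor the cell folds and delivers. Subtracting background and scaling gives (variant − empty vector)/(wild type − empty vector).

That ratio belongs to the cell in which it was measured. It can mislead when a production line, which may fold marginal proteins unusually well, stands in for a patient's tissue. Here the tested cells are the ones that will do the job, so any help with folding will still be present. She should choose a construct with a ratio near one across the working doses and proceed.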